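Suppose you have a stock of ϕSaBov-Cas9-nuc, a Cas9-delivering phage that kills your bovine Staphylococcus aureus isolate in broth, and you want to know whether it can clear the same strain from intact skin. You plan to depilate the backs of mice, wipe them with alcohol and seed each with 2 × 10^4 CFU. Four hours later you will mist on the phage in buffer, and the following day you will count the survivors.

That plan will make an active phage look useless. Misted onto mouse skin in plain liquid, it gives no detectable drop in viable bacteria, even at 500 particles per cell. Stir the very same dose into hydrogel, swab it on, and the count falls.

Drying is the likely culprit. Remember that the bacterium has to manufacture Cas9 and the guide RNA itself, and a cell short of water probably does that poorly. But nobody has pinned this down, and gel might also spread the phage better or protect it.

So, for each of your sites, mix 1 × 10^7 particles into Dynarex hydrogel. Give control mice non-targeting phage in the same gel, and compare viable counts at 24 hours. Watch how long the skin stays moist, too. If that is shorter than the phage takes to kill in broth, try extra gel or a non-absorbent cover, though neither is a proven fix.

Before you think about a bigger dose or a new guide, put the sprayer away and swab the phage on in gel.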